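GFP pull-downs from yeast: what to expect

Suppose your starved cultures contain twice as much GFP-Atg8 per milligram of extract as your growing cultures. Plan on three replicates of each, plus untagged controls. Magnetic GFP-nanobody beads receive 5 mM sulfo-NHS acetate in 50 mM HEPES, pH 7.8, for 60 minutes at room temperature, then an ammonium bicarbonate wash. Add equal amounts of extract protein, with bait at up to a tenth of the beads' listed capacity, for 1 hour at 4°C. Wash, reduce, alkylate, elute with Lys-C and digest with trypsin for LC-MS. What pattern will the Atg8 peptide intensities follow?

Sulfo-NHS acetate caps the nanobody's accessible lysines. Lys-C cannot cut at acetylated lysine, so it releases the captured proteins while leaving most of the nanobody on the beads, keeping its peptides from crowding the LC-MS run. The ammonium bicarbonate wash quenches and removes leftover reagent before the extract arrives, so Atg8 itself is not acetylated and digests normally.

Could capping those lysines weaken GFP capture enough to distort the comparison? Nanobodies are stable domains that generally tolerate small modifications to surface amines under such mild conditions, and the usual GFP nanobodies bind with roughly nanomolar or tighter affinity, leaving room for some weakening. The bait also occupies at most a tenth of the listed capacity. Even if half the sites were lost, a fivefold excess would remain, and roughly 90% would have to go before saturation flattened the difference. Short of that, both conditions use the same treated beads and have about the same fraction of their bait captured, so a modest loss cancels in the ratio. The spare capacity also leaves room for free GFP released by autophagy in starved cells, which contributes no Atg8 peptides.

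With equal extract protein loaded and binding sites in excess, the amount recovered follows the amount of GFP-Atg8 supplied. Different peptides ionise with different efficiencies, so compare each peptide with itself across samples, before any normalisation to bait.

Expect Atg8 peptide intensities to be about twice as high in the starved pull-downs as in the growing ones, a log₂ difference near 1, with ordinary scatter among the three replicates. Both sets should stand far above the untagged controls, where Atg8 peptides will be absent or at background.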